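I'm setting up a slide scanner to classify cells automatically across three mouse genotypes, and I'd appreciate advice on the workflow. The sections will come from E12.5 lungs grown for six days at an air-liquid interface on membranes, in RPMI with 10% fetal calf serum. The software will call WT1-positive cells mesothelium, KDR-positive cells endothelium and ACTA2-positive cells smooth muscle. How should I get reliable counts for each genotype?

Before training the classifier, stain several independent control explants alongside identically processed uncultured lungs, both E14.5 and age-matched. Inspect them blind, and retain only markers that label the expected structures in cultured and uncultured tissue.

To the eye, at least, WT1, ALDH1A2 and KDR lose their in vivo patterns in such explants, including controls. Software would turn that into misleading cell counts. ACTA2 and the endothelial marker EMCN stay close to normal, so include EMCN in your check. If control mesothelium can't be identified reliably, delete that class and measure it in uncultured lungs.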